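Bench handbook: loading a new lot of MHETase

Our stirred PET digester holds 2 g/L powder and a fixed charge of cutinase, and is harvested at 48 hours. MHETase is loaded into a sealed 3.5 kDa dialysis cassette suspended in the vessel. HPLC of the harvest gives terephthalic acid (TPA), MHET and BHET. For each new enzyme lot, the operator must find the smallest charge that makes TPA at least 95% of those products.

When both enzymes mingle with the plastic, MHETase can depress early conversion and help only late. That finding is not universal, so check it by time course in any mixed format. Here the membrane keeps MHETase away from both cutinase and PET, so it cannot obstruct either. Use an ordinary endpoint titration.

1. Leak-test the cassettes, because the proteins must stay in their compartments.
2. Prepare duplicate vessels with a buffer-only cassette or one of five doubling MHETase charges, to bracket the requirement.
3. Keep stirring and membrane area constant, since MHET must diffuse to the enzyme.
4. Sample at 48 hours, because the specification applies at harvest.
5. Divide moles of TPA by total moles of TPA, MHET and BHET to obtain purity, using standards because detector responses can differ.
6. Adopt the smallest charge that reaches 95%, since more wastes enzyme. If purity levels off below target, increase membrane area, as transport is probably limiting.
7. Repeat that charge once to confirm it, and record it with the lot number.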